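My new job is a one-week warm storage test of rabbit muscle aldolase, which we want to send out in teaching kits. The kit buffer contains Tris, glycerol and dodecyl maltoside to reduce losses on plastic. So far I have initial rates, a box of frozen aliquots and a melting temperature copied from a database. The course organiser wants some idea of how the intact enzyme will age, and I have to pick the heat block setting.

The natural first move is to knock a few degrees off the database value for additives and settle on 37 °C. But what buffer does that value belong to? A small allowance would fail badly for the trimer-scaffolded wild-type SARS-CoV-2 receptor-binding domain. Its midpoint is roughly 49 °C without detergent and 37 °C with 0.75% CHAPS, so keeping it folded means about 25 °C. The detergent's role there is likely rather than settled, and reports on other proteins differ even in direction. Aldolase has to answer for itself.

So the fluorimeter comes first. I'll run kit buffer with and without maltoside over 20–95 °C and plot tryptophan barycentric mean wavelength. Wherever the first transition is steepest is my Tm. I'll set the block 10–12 °C below the complete buffer's value, making sure this falls on the flat baseline.

Assays follow at the start and after one, three and seven days, each beside a −70 °C aliquot. If rates drop early, I'll try a cooler block, however clear the tubes look.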